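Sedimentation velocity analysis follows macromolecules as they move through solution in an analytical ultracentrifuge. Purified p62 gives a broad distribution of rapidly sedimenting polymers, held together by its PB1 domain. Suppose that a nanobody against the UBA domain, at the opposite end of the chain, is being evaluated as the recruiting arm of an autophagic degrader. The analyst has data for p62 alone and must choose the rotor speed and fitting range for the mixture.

Choose speeds and a fitting range that also cover small, slow species. Added mass suggests faster sedimentation, but a UBA nanobody can break up p62 oligomers with PB1 intact, slowing them sharply. Run wild type, the assembly-defective K7A/D69A mutant and nanobody alone, then titrate nanobody to excess over subunits. Look for signal moving toward the mutant's position, and exclude proteolysis on a gel. A disruptive recruiter may work only on densely clustered cargo, so seek one that preserves oligomers for soluble targets. This behavior is documented for one nanobody, and each candidate needs testing.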